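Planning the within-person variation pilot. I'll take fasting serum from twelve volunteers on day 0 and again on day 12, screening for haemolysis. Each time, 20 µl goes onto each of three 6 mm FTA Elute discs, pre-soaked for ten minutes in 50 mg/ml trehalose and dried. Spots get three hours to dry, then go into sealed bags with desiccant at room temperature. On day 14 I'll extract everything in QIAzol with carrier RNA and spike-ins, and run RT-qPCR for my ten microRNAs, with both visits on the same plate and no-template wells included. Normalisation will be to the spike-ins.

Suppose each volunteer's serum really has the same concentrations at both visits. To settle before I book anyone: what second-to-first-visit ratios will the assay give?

The first-visit discs will spend fourteen days at room temperature and the second-visit discs only two, so any decay in storage would push the ratios above one. Is twelve extra days enough to matter? Ribonucleases and backbone hydrolysis both need water and molecular mobility, and these spots will be dry, embedded in trehalose and sealed with desiccant. The targets are also only about 22 nucleotides long, so occasional strand breaks would leave most copies intact. Even a half-cycle shift would require losing roughly 30% in that interval, which is unlikely under these conditions. The more vulnerable period is while the spot is still wet, and both visits get the same three hours. Incomplete recovery from the paper is likewise shared and cancels in the ratio.

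I expect ratios centred close to 1.0 for all ten microRNAs. Individual values will scatter by a few tenths of a cycle, roughly 0.8 to 1.25, and more widely for targets near the detection limit. I can book the volunteers on this schedule.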